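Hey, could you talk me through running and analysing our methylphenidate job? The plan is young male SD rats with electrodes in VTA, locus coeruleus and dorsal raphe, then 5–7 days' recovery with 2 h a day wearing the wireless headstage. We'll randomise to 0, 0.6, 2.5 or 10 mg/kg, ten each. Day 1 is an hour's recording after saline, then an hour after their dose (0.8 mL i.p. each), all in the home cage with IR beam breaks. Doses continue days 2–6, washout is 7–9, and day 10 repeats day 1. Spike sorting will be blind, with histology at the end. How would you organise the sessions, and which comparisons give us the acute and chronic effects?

A misleading result could first come from the injections, since handling briefly increases movement and monoaminergic firing, and the drug always comes second. However, 0.8 mL is roughly 4–8 mL/kg in a 100–200 g rat, a tolerable volume, and the disturbance should last minutes against a drug effect lasting much of the hour. The zero-dose group shares the injection order and repetition, so these effects are measured and can be subtracted.

The step that saline controls, blind sorting and histology cannot verify is whether a day 10 unit is the same neuron as on day 1. Drift over nine days is quite plausible, but it only undermines claims about individual cells. Summarising each region per rat avoids that assumption, with matched units as a secondary analysis.

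Repeated dosing could also shift the day 10 saline baseline through withdrawal or conditioning, making an unchanged drug response look larger or smaller. The design records that baseline, so any shift can be examined directly.

The plan can therefore run as proposed. Sessions should occur at a fixed time of day, with doses balanced across recording batches, a settling period after fitting the headstage, and identical handling on days 2–6. Both hours of each session should be sorted together, retaining histologically confirmed sites, with firing and beam breaks analysed in matching bins of about ten minutes. The acute effect is the day 1 dose hour minus its saline hour, compared with the same difference in the zero-dose group. The chronic effect is the day 10 difference minus the day 1 difference, again compared with the zero-dose group. An increased response indicates sensitisation and a reduced one tolerance, read alongside the absolute values. Day 10 saline minus day 1 saline, against controls, gives the persistent baseline change. A mixed model of dose, day and hour, with units nested within rats, tests all three.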